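Why might equal injections of live melanoma cells give unequal tumours in mice? B16F10 cells that have grown crowded turn black and form smaller or fewer tumours, probably because they have shifted towards a mature, slower-growing state. More generally, the housing of living material can affect its performance after it has been moved elsewhere.

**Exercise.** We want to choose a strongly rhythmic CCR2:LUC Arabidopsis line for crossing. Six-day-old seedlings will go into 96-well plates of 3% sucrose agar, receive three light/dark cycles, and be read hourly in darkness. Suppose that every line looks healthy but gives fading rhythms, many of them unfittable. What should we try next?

**Solution.** Examine the holding period before the measurement, since its effects can persist in material that looks well. The wells correspond to the culture dish, and rhythm strength to tumour growth. We could discard good lines because of their preparation.

Extra cycles in the wells progressively damp these rhythms and delay them by about an hour each. The cause is unknown, so the melanoma case is no reason to assume that roomier wells would help.

Repeat the screen with entrainment completed on the growth plates. Transfer every line late in the light period at about six days old, and record from that dusk. Rank lines by mean relative amplitude error, where lower is stronger, giving each unfitted seedling a value of 1.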